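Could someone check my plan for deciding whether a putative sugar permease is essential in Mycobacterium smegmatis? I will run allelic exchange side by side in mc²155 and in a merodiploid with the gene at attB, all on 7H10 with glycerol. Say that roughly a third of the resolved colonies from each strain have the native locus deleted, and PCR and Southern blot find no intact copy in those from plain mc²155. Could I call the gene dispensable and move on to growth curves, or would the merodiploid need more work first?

Yes, you could call it dispensable on that medium and move on.

A merodiploid needs more work when it is the only background in which you can get the deletion. That pattern tempts people to declare a gene essential, although the mutant may be viable, as a pdtaS deletion in M. smegmatis is after its second copy is removed. In that situation you would try replacing the attB copy with an empty vector, with a gene-carrying vector as the control.

In your scenario, plain mc²155 readily gives verified deletions. Those cells are already growing with no intact copy, which is exactly what a vector swap would set out to test. I would proceed in the ordinary way.

1. Streak a few independent deletion isolates from the mc²155 background to single colonies and freeze them. Keep the PCR and blot records with the stocks.
2. Report how many colonies you screened and how many carried the deletion in each background, together with the medium and temperature.
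3. Grow the mutants and their parent as matched precultures, dilute them to the same starting density, and follow replicate growth curves. Include a detergent such as Tween 80 so that clumping does not distort the optical density.
4. Compare lag, doubling time and final density. A viable mutant can still be impaired, so for a permease it is also worth using the suspected substrate as the carbon source. Use tyloxapol as the detergent there, because the cells can feed on Tween.
5. If you see a defect, put the gene back into the mutant and check that growth is restored before attributing the defect to the permease.

Leave the merodiploid in the freezer, write that the gene is not required on 7H10 with glycerol, and start the growth curves with your direct mutants.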